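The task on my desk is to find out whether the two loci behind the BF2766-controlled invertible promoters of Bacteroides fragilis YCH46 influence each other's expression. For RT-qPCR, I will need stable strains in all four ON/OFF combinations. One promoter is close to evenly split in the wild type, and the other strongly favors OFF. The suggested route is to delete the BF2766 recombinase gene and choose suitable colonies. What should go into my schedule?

I can't count on one construction. In YCH46, losing BF2766 stops both switches and can leave every mutant with the same combination. Descent from one founder might explain that, but it remains a guess.

So I'll begin with orientation-specific PCR on a few mutants from each of several independent lineages. If those differ, more lineages can supply common states. If they all agree or a rare state is absent, I'll restore the gene and then remove it again, which produces all four in this strain.

That means putting BF2766 into one confirmed mutant on a replicating, nonintegrating plasmid and selecting until each promoter shows both orientations. Next I'll passage several independent cultures without antibiotic, plate them and type around 30 sensitive clones. After restreaking, each keeper must lack plasmid and gene and remain unchanged on passage. If curing fails or a state never turns up, I'll try allelic exchange.

In YCH46, locking the OFF-biased promoter ON raises expression from the other locus, when ON, by tens of times, but not the reverse. I'll measure both transcripts in all four strains.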